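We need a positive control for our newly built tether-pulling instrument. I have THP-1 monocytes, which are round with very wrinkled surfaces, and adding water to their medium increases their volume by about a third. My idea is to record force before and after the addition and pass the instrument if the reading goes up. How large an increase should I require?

Do not require one, because a working instrument could show no change. Using area ratio = (volume ratio)^(2/3), your cells need only about 20% more surface, which their wrinkles can probably release without a lasting tension rise. Validate the instrument with an established perturbation instead, such as actin disruption, which should lower tether force. If you need an upward control, try progressively stronger dilutions until force climbs in intact cells. Published responses to swelling disagree, so check your line with paired pulls and an isotonic mock exchange.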